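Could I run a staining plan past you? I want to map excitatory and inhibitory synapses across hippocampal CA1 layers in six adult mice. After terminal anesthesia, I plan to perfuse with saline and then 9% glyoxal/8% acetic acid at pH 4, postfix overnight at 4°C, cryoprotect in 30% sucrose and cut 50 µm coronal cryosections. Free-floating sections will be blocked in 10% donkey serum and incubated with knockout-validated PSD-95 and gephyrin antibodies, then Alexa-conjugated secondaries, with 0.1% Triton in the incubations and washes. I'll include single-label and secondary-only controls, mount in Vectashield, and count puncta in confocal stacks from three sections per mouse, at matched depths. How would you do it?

The fixative is what I'd examine first, since acidic glyoxal looks harsh beside the usual paraformaldehyde. For these targets, however, it makes sense. Formaldehyde crosslinking tends to bury epitopes within densely packed postsynaptic scaffolds, whereas glyoxal generally leaves them more accessible. The low pH is part of how this fixative works, and you have no fluorescent protein to preserve. Adding protease digestion or heat retrieval would probably risk tissue damage for little gain.

I next wonder whether the sections will survive handling, because glyoxal-fixed brain can be softer. Overnight postfixation, sucrose cryoprotection and a thickness of 50 µm should make free-floating staining manageable. Triton throughout could extract membrane components, but 0.1% is mild, these are fixed scaffold proteins, and the detergent helps antibodies penetrate. Staining may still fade toward the middle of a section, but imaging at matched depths keeps that from masquerading as a difference between layers.

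Then there is background. If either primary was raised in mouse, its secondary could detect endogenous IgG, but saline perfusion removes most of that and the secondary-only controls would reveal the remainder. The single-label controls address bleed-through, and knockout validation gives reasonable support for specificity. Vectashield can dim Alexa 647, although you haven't specified that dye and two targets don't require it, so I see no grounds to replace the mountant.

Lastly, confocal imaging will merge some neighbouring puncta, especially in dense PSD-95 fields, and a postsynaptic marker doesn't prove that a terminal sits opposite it. That limits absolute synapse counts, but these puncta remain a reasonable proxy for a laminar map.

I would go ahead as planned. I am fairly confident that the risk of a misleading laminar pattern is low, because the fixation suits both targets and your controls cover the likeliest artefacts.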